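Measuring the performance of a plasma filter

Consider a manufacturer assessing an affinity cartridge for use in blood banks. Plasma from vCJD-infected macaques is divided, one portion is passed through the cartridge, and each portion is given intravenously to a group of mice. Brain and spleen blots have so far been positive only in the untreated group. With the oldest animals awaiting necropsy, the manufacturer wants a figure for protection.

Blots alone may flatter the cartridge. Limited evidence suggests that plasma favours two forms they miss: PrP deposits visible only by spinal cord immunohistochemistry, and transmissible neurological illness lacking detectable abnormal PrP.

Therefore, immunostain cervical, thoracic and lumbar cord from all mice, outwardly normal survivors included, and assess signs and lesions blind against equally old controls. Compute protection as one minus the ratio of treated to untreated attack rates, with confidence intervals. Count blot positives first, then add animals with deposits, then those with unexplained signs or lesions. A falling estimate points to atypical breakthrough.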